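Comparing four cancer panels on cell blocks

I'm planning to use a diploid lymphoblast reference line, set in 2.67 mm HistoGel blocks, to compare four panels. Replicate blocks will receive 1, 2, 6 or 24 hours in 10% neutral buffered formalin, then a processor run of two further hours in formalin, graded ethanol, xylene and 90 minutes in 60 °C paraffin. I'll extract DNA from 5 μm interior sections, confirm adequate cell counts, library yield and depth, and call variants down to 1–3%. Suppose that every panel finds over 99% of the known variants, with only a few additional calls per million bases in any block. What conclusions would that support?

The first thing to weigh is whether the blocks really received different fixation, since the processor adds two hours of formalin to all of them. Total exposures are about 3, 4, 8 and 26 hours. That makes the two shortest conditions similar, but it leaves a roughly ninefold range that reaches routine overnight fixation. Formalin has only about 1.3 mm to travel to the centre of a water-rich gel, so the interior sections should be exposed even in the shortest condition. The comparison is sound, provided you report the total times.

Formalin damage would show up as poor libraries, lost coverage or extra low-frequency calls, particularly C-to-T changes from cytosine deamination. With adequate input and depth confirmed, calling down to 1–3% gives those artefacts a fair chance to appear. A diploid reference suits this purpose because its true variants sit near 50% or 100%, so low-frequency extras are easy to recognise. Only a few per million bases in every block means the background is low, which is believable for freshly prepared material fixed in buffered formalin for about a day or less.

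Those same allele fractions define what the sensitivity figure covers. Recovery above 99% applies to heterozygous and homozygous variants in each panel's assessed regions. A sensitivity claim at 1–3% would need a mixture of cell lines, and the experiment does not extend to old archival blocks or several days of fixation.

The results would support concluding that all four panels perform well on these cell blocks, with over 99% sensitivity for the reference variants and few false positives at the chosen thresholds. Initial fixation of 1 to 24 hours, followed by this processing, causes no practically important loss of accuracy. These measures give little reason to prefer one panel, so the choice can rest on gene content, DNA requirement, turnaround and cost.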